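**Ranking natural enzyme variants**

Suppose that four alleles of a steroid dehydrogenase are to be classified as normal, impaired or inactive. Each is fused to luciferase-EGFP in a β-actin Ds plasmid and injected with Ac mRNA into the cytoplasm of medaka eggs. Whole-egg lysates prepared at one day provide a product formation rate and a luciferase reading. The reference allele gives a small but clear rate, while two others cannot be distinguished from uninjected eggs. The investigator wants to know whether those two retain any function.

Move every allele into an ef1αA Ds plasmid and repeat the injections into the yolk before calling any inactive. With so weak a reference signal, partial function can disappear into background. This pairing yields roughly 3.5 times the activity, since whole-egg lysates also recover protein made outside the embryo. Neither change works alone: the promoters tie in cytoplasm, and neither β-actin plasmid nor mRNA gains much, if anything, in yolk.

Give one-cell eggs 2–4 nL containing 10 ng/µL plasmid and 100 ng/µL Ac mRNA, injecting a quarter extra to cover lower survival. After one day at 28°C, homogenize 40 fluorescent eggs with their yolk per 50 µL of buffer and assay the cleared supernatant. Then calculate:

Normalized activity = (sample rate − uninjected rate) ÷ luciferase signal from the same lysate.

Divide each value by that of the reference allele. Report any variant still at background as below detection. Because the yield advantage is established only narrowly, for one reporter and strain, confirm it by injecting the reference allele at both sites.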